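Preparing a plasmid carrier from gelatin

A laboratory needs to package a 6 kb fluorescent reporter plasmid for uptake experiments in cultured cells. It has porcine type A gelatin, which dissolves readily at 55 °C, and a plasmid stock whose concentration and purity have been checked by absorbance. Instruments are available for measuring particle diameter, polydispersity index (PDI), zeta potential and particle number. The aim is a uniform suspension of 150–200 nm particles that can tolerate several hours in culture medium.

The most important step is to cool the gelatin before adding DNA. Hot, flexible chains might seem better able to wrap a plasmid, but mixing at 55 °C gives particles about twice as large and far less uniform. Compact packing may require helical structure that gelatin loses above roughly 40 °C, although this is unproven.

1. Dissolve the gelatin at 55 °C in purified water, around pH 6, without added salt.
2. Prepare plasmid at 100 µg/mL. Calculate each gelatin concentration as the desired mass ratio multiplied by the DNA concentration. A series from 20:1 to 100:1 requires 2 to 10 mg/mL.
3. Equilibrate all solutions at 37 °C. Room temperature is also much better than hot mixing, and the advantage of 37 °C over it is uncertain.
4. Add DNA to an equal volume of gelatin and vortex at maximum speed for one minute.
5. Measure diameter, PDI and zeta potential. Select a measured ratio slightly to either side of neutrality that gives 150–200 nm and a PDI near 0.2. Never interpolate, because a neutral mixture between two good ratios can form micron-sized aggregates.
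6. Stabilize the assembled particles with four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. This is thought to gel the existing complexes, and it avoids crosslinkers that could bond covalently to DNA.
7. Count particles by nanoparticle tracking before and after four hours in medium at 37 °C, alongside an uncycled control. Expect several times better survival with cycling, though more than half may still be lost.

These conditions rest on one porcine gelatin of about 230 Bloom, and the temperature and cycling effects are each established at only one ratio. Repeat the temperature and ratio screens for other gelatins or buffers, and do not assume that the conditions transfer to desolvation or salt-driven preparations.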